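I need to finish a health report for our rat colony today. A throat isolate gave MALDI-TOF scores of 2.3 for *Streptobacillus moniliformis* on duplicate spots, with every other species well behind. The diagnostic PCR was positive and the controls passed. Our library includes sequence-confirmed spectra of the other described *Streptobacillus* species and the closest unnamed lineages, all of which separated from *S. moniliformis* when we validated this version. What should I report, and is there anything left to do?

You can report *Streptobacillus moniliformis* today.

A high score can mislead when a library lacks the nearest relatives. A sister species then has no entry of its own to match and may exceed 2.0 as the familiar species, while shared primer sites make the PCR positive too. In that situation you would report only the genus until you had sequence data.

Your library contains those relatives, and you have shown that this version distinguishes them. They competed for the match and clearly lost, so the usual reading applies.

1. Record both scores, the runner-up species and the control results.
2. Enter the species name, with MALDI-TOF as the identification method and PCR as supporting evidence.
3. Cite the library version and its validation record. Experience differs between laboratories, so your local record is the evidence that counts. Check that the version numbers agree as you enter them.
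4. Release the report through your normal sign-off and notify the facility veterinarian.

This isolate needs neither gene sequencing nor a genome comparison.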